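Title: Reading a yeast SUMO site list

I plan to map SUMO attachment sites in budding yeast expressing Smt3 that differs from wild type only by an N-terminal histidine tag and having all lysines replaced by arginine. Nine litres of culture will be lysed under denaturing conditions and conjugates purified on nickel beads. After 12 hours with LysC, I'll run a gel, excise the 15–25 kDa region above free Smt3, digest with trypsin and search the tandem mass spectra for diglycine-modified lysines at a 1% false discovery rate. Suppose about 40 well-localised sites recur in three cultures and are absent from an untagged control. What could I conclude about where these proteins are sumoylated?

The key detail is the C-terminus of your Smt3. Mature Smt3 ends in REQIGG, so trypsin cuts after that arginine and leaves EQIGG on the acceptor lysine, adding about 484.23 Da. Replacing the lysines does not change this. To leave diglycine, which adds 114.04 Da, Smt3 needs an arginine immediately before the final two glycines, usually introduced as I96R. Your construct lacks it, so your search would miss the true SUMO sites.

What would the 40 sites be? Ubiquitin and Rub1, the yeast Nedd8, both leave diglycine after trypsin, and ubiquitin is the likelier source. Your LysC and gel steps should remove most of it, because LysC leaves lysine-free Smt3 intact while cutting ubiquitin into small pieces. However, a ubiquitinated lysine on the same LysC fragment as a sumoylated one would travel with Smt3, and incomplete digestion would carry over more. If you alkylate with iodoacetamide, double alkylation of lysine can also produce exactly the diglycine mass.

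Your controls cannot distinguish these from SUMO sites. Ubiquitin on a sumoylated protein is purified through the tag, so it can recur in all three cultures and be absent from the untagged sample. The false discovery rate addresses whether spectra were matched correctly, and says nothing about which modifier left the remnant.

You therefore could not conclude that any of these lysines is sumoylated. At most, the proteins are candidate SUMO substrates with possible ubiquitination sites.

The same raw data may still contain the answer. Search them for EQIGG on lysine, including its pyroglutamate form, and allow for fragmentation of the branch, which makes these spectra harder to assign. If you have not yet grown the cultures, add I96R, check that the strain grows and conjugates Smt3 normally, and alkylate with chloroacetamide. Your diglycine workflow will then detect SUMO attachment sites.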